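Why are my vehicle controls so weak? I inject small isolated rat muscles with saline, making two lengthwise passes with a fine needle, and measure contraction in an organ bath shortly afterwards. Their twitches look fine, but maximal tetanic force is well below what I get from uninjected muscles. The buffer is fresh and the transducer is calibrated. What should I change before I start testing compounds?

Most people would first inject less saline, but that is unlikely to help. In a muscle like rat EDL, two lengthwise 30G passes cost around 30% of maximal force with no fluid at all, far more than the needle's width suggests. Adding 10 µL per pass makes no detectable difference. Your normal twitches fit this explanation, because the deficit shows mainly at 100–200 Hz.

Run three groups on the same schedule, leaving one untouched, giving one dry passes, and giving one saline. Compare them at those high frequencies. The drop from untouched to dry measures puncture damage, and any further drop with saline measures the fluid's contribution.

If the dry and saline groups match, and untouched muscles are normal, try fewer or shorter passes. If saline is clearly worse than dry, look at its composition and volume. Then hold the technique constant and compare every compound with injected vehicle.

The 30% figure has a narrow evidence base, so trust your own ratio, especially with another muscle or gauge.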